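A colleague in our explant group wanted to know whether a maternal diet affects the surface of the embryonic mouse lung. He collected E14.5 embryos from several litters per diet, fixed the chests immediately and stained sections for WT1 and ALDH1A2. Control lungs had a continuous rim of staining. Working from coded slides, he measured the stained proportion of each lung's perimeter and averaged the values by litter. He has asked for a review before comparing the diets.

The analysis is sound, and he should proceed with the comparison.

The question to ask of any such coverage score is whether the markers outline mesothelium in normal tissue with the same history. They can fail that test in E12.5 lungs grown for six to eight days at an air-liquid interface. In those preparations even untreated samples may stain patchily or in the wrong places, so a missing rim cannot be counted as a defect.

His lungs were fixed inside the chest as soon as the embryos were collected. They spent no time in culture, and the continuous rim in his controls confirms that the markers behave as expected. He has no need for a lineage label or a culture time course.

Coding the slides guards against scorer bias, and the litter is the right unit because the diet was given to the mother. He should report the difference between diets with its confidence interval, describing the endpoint as the proportion of lung surface positive for mesothelial markers.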